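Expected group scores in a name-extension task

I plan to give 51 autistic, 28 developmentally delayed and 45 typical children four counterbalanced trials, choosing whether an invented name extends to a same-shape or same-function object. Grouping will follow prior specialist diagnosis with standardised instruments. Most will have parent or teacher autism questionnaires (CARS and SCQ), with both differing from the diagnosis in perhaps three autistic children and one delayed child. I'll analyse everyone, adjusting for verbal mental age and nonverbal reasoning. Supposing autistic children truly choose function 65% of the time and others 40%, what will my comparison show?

Let's put the expected scores up first. Over four trials, 65% gives 2.6 function choices and 40% gives 1.6, so we start with a gap of one choice, or 25 percentage points.

Now we consider the children whose questionnaires disagree with their diagnosis. If they were in the wrong groups, they would pull the means together, so let's assume all four are. Three of the 51 autistic children responding at 40% would lower that group to about 63.5%. One of the 28 delayed children responding at 65% would raise that group to about 40.9%. Our gaps become roughly 23.5 points against typical children and 22.6 against delayed children. To halve the effect through errors in the autistic group, we would need about half its diagnoses to be wrong. Even our small dilution is pessimistic, because specialist diagnosis with standardised instruments is better evidence than parent or teacher ratings.

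We should also ask whether four trials are too coarse. Chance alone gives each child's score a standard deviation of about one choice, and real differences between children might raise that to roughly 1.2. The standard error of the gap is then about 0.25 against the typical group and 0.28 against the delayed group, so our effect is around three to four standard errors. Adjusting for verbal mental age and nonverbal reasoning could cost some precision if the groups differ greatly on them, but we have no reason here to think they account for the supposed difference.

We should therefore expect autistic children to average about 2.5 to 2.6 function choices, against about 1.6 in each other group, an odds ratio of roughly 2.6 to 2.8. Both comparisons with the autistic group will very probably be significant, with the delayed comparison a little less precise, and the delayed and typical groups should look alike. Analysing everyone by diagnosis is sound, and leaving out the four discordant children should barely move the result.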